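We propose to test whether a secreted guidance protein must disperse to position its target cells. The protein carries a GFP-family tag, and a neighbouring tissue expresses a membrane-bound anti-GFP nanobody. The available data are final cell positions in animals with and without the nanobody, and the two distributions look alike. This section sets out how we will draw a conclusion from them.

Matching distributions arise when dispersal is unnecessary, when enough ligand escapes, or when the trap catches nothing, which can happen despite a compatible tag. We will therefore first look for ligand accumulating on the neighbouring tissue only when the trap is present. If it is absent, we will express the ligand's own receptor isoform there and check again. We will confirm depletion by comparing ligand in correctly positioned, stage-matched target cells against controls. Even a working sink is partial: EGL-15(5A) in worm muscle displaces only about half the sex myoblasts.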